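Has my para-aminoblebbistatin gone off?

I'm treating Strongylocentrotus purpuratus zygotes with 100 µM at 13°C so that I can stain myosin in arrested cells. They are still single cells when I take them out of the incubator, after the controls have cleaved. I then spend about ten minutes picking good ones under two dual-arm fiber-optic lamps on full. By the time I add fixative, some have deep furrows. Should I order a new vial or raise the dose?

Best answer: Change the picking step first. Your embryos stay arrested until they reach the microscope, which suggests that the vial is fine. Four light guides at maximum can undo a 100 µM block in 5–7 minutes with no washout, even though the compound is known as photostable. Constriction begins quickly and can go all the way, so you are probably fixing recovering cells.

For your next run, do this:

1. Stay at 100 µM, adding the stock to calcium-free seawater during rapid vortexing.
2. Put the embryos in about 60 minutes before first cleavage is due.
3. Wrap the dish in foil and keep it away from lit stages. This matters most.
4. Use a separate solvent dish as your clock. If you need to see treated embryos, glance at 200–300 µL in weak transmitted light, and don't return them.
5. Fix straight from the wrapped dish in a dim room, and do your picking afterward.

Don't worry if they lengthen, flatten at the equator or pinch slightly about 20–30 minutes after the controls divide. That is normal during arrest, as is the eventual appearance of two nuclei.

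You can confirm the diagnosis in the same run. Around 140–160 minutes after fertilization, once controls have divided, photograph two small treated samples. Give one 5–7 minutes of your picking light and leave the other dark. Watch for lamp heating and keep their temperatures matched. Photograph both again, counting furrows and finished divisions separately. On staining, expect broad bands of myosin clusters in arrested cells and concentrated actin and myosin in released furrows.

The effect has only been described qualitatively, so I can't tell you what fraction will divide. Light apparently inactivates the drug, but warming hasn't been ruled out. Try a few shorter exposures to learn how much viewing your setup allows.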